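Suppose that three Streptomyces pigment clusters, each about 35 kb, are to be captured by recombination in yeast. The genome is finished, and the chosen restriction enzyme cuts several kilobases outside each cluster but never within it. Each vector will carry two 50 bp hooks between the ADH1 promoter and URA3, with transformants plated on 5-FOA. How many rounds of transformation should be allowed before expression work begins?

Fragmentation of the clusters is the obvious fear, but the restriction map rules out cutting within them. The schedule depends more on a component that has been kept small to fit inside a selection device. Selection removes unwanted products without making the wanted one, so if the small component works badly, repeating the experiment may only produce more empty plates.

Here the gap between promoter and URA3 tolerates about 130 bp, which keeps the hooks short. Such hooks capture some clusters but fail repeatedly on others, probably because they recombine poorly. A timetable that assumes a few retries will suffice could therefore be far too optimistic.

The time is better spent on the vectors, because long homology and counter-selection can be used together. Amplify about 1 kb at each cluster boundary, within the genomic restriction fragment, and retain the genomic order and orientation. Assemble left arm, promoter, short linker, URA3 and right arm, in that order. Linearize at a unique site in the linker. End joining then restores URA3 and is lethal on 5-FOA, whereas recombination at both arms replaces the cassette with the cluster.

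The evidence is too thin to promise success in one round. Schedule the extra PCRs first, then a transformation with selection for the backbone marker on 1 mg/ml 5-FOA. Book expression work once clones pass PCR at both ends and the middle, followed by a restriction digest.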